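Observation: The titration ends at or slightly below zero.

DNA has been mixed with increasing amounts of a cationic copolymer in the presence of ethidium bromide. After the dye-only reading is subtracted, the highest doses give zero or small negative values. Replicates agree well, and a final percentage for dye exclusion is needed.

The polymer may be quenching the dye, so that too much background is subtracted and accessible DNA goes unnoticed. PNIPAm-PEG-polylysine copolymers can remove about a quarter of the dye's fluorescence, though this figure is not well established and you should measure your own. Repeat the plate with an identically handled polymer-plus-dye blank (P) for every concentration. Calculate relative accessibility as 100 × (S − P)/(D − B), using the sample (S), free DNA with dye (D) and dye alone (B). Exclusion is 100 minus this value. Until then, do not call it complete.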